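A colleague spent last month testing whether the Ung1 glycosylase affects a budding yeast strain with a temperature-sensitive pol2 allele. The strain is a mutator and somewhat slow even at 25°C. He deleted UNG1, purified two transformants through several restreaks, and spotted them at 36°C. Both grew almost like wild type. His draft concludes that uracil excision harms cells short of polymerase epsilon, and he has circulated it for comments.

A slow-growing mutator was restreaked repeatedly, which both supplies suppressors and selects them. Each transformant could have independently regained Pol2, so the shortage his draft assumes needs measuring. He should shift both, with the parent and wild type, from 25°C to 36°C until the parent loses Pol2, then immunoblot with a loading control. If the doubles retain it, the conclusion becomes "improved growth coincided with restored Pol2," with the cause left open. If they don't, or the parent's protein proves stable, he still needs a backcross, an UNG1 add-back and another pathway deletion.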